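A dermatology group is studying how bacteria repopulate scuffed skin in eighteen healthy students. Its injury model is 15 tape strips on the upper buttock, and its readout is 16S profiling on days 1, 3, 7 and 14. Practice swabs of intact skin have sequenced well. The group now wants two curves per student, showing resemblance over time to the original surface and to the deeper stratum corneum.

Suppose a swab taken after n strips collects B(n) bacterial copies with composition p(n), while handling adds C copies with composition q. The observed profile is approximately

[B(n)p(n) + Cq] / [B(n) + C].

Bacteria mainly inhabit the outer layers, so B(n) falls with depth. Near 15 strips it drops below detection, and the profile tends toward q. Using the new wound as a baseline thus measures distance from contamination, which can stay large even after full recovery.

The reference must instead be the largest n whose load reliably exceeds blanks, usually about 10 here. Because results are inconsistent between labs, locate it yourself by qPCR at 0, 5, 10 and 15 strips. The injury need not yield DNA, so it remains at 15.

Swabbing may itself alter B and p, so each observation needs its own patch. Place the 0-, 5- and 10-strip baselines on one buttock and four wounds on the other, sampling one wound per visit. The two curves are the weighted UniFrac distances to that student's 0-strip and 10-strip profiles.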